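A hasty observer, seeing clumps of mutant bacteria in a flow chamber, concludes that the strain still makes some biofilm. Yet the slow flow used for growth leaves settled cells lying where they fell, and these stain just as attached ones do. A severe defect looks mild until the channel is flushed harder.

Colonies grown from a ground-up lymph node mislead similarly. The dissected node includes its capsule and attached vessels, so bacteria lodged there are credited with entering the immune tissue. In both cases, the method records that something is present, and the investigator takes it to be incorporated.

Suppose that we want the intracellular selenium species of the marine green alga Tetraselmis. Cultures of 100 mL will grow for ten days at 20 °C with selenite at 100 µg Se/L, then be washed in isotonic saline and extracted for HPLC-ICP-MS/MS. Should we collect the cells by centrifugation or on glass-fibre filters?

Either way, the extract will include everything collected along with the cells. Trapped medium corresponds to the settled clumps, and surface selenite to bacteria on the capsule. Just 10 µL of this medium holds 1 ng of selenium. Both sources would raise apparent internal selenite and understate the alga's conversion to organic forms.

Choose centrifugation, since with other marine phytoplankton glass-fibre harvests can retain several times more selenite. Change the wash too. Unlike settled bacteria, bound selenite calls for a chemical remedy: plain saline leaves it behind, and phosphate removes more, probably by competition. Wash three times in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5.

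For Tetraselmis the benefit needs confirming. Compare cell extracts after one, two and three washes, with and without phosphate. Selenite should decline and level off while organic peaks persist. If those decline too, adjust the salinity or spin force.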